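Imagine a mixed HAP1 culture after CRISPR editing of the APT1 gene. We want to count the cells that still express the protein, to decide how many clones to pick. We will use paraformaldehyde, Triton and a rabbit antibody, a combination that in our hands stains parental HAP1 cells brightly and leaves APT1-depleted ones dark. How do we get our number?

You may recall that Triton staining can fail to show endogenous APT1, with results that vary from lab to lab. Retrieval with SDS and heat is for cases where it alone gives a specific signal. Here, however, the same antibody in the same cells already gives a signal that depletion removes, and we are only asking who has the protein. So we stain as usual, set a threshold from the depleted cells and count the cells above it. Dividing by the number of nuclei gives the fraction still expressing APT1.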